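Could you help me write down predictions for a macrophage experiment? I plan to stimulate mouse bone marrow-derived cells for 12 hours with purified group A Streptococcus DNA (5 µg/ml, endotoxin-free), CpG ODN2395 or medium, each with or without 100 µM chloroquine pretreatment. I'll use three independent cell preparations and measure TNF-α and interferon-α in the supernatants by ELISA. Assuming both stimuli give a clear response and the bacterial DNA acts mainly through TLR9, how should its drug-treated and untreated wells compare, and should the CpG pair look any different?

Let's follow the DNA into the cell. Both streptococcal DNA and ODN2395 reach TLR9 in endosomes, where signalling depends on acidification and receptor processing. Chloroquine accumulates there, raises the pH and interferes with DNA binding, so both stimuli face the same block.

We should ask whether 100 µM for 12 hours could lower cytokines simply by injuring the macrophages or impairing secretion. It is a high dose, so some cell loss and some TLR9-independent reduction in TNF-α are plausible. To mimic a near-complete block, though, it would have to disable most of the cells, whereas TLR9 inhibition occurs at considerably lower concentrations. Any toxicity would also push in the direction we already predict. Measuring viability and TNF-α after a surface receptor agonist such as Pam3CSK4, with and without drug, would show how much of the fall is nonspecific.

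We therefore predict that chloroquine will sharply reduce both TNF-α and interferon-α in the bacterial DNA wells, probably to near medium levels. The CpG pair should show the same pattern, although its untreated levels may differ, and both medium groups should stay near baseline. That outcome would fit TLR9 sensing, though chloroquine alone cannot identify the receptor.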